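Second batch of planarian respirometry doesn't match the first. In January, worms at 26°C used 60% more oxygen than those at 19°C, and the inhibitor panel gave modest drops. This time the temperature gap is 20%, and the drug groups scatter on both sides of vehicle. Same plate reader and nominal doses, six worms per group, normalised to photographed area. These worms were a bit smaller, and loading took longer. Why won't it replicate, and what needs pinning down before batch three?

My first suspect is the slower loading. January's gap implies a Q10 of about 2, which is typical, whereas 1.3 suggests that both plates drifted towards room temperature or were still equilibrating during the read. Slow loading also makes drug exposure uneven. Next, smaller worms give less signal against drift and leaks, and area is a noisy denominator because they stretch. Finally, with six per group, January's modest inhibitor effects may have been chance.

Start with the existing traces. Refit both batches over the same late, linear window, with and without area correction. If the gap recovers, blame equilibration or handling, especially if rates track loading order. If blank slopes approach worm slopes, you need smaller wells or two or three worms in each. If area correction adds scatter, use protein instead.

Then run a drug-free pilot on two days, checking temperature in a dummy well. Fix worm size, acclimation time and a week's starvation, load pre-equilibrated medium on a temperature-controlled block, and calibrate the sensors at each temperature. Sorting and photographing worms the day before makes loading much quicker.

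Once the gap repeats, run batch three with about twelve wells per group across three days, with randomised positions, timed dosing and drug-only blanks. Include a strong positive control such as antimycin A. If that fails too, check stocks and uptake before trusting the panel.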